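Checks that inherit the same flaw tend to agree whether or not they are right. I've been reading about ancestral proteins, where sparse sampling can merge several late mutations into one apparently early event. Alternative reconstructions from that alignment carry its bias, and it takes new sequences to expose the error.

My other reading concerns a drug-tolerant fungus. Two calcineurin inhibitors both make the enzyme look fairly unimportant, perhaps because neither reaches it effectively, whereas deleting its gene reveals greater dependence. Both fields need evidence from outside the original approach.

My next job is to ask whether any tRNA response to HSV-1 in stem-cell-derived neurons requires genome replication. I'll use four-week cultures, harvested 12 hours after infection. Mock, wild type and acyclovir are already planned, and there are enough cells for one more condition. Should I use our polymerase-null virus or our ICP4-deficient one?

The first candidate repeats the drug's point of action, so it would reproduce the drug's indirect effects too. Both leave few templates and little viral RNA. It would be my second reconstruction from the same alignment, and I could mistake a need for abundant expression for a need for replication. The fungal remedy doesn't transfer directly: deletion cures incomplete inhibition, but my difficulty survives even perfect inhibition.

In fibroblasts, polymerase blocks eliminate tRNA induction although replication is dispensable, possibly because viral RNA drops so far. The ICP4 mutant also fails to replicate there, yet transcribes heavily and induces tRNA. Neurons may differ, but that is the mutant to test. I'll verify its block by genome qPCR and compare viral RNA in all four conditions, using spike-ins added before ribosomal depletion. A response confirmed by a second assay would rule out a strict requirement. If the mutant gives no response and its viral RNA falls short of inducing levels, I'll record the question as open.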